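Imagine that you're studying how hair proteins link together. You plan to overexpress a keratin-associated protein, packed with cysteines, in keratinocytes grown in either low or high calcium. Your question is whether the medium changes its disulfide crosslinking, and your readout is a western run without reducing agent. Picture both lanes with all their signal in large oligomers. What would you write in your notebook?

If you write "calcium has no effect," you've mistaken the limit of the measurement for an answer. The oligomer fraction can't go above one, and both lanes are already there. With proteins this rich in cysteine, a difference can sit hidden behind that result, so you need to look.

You do that by breaking only some of the disulfides, with exactly the same treatment for both samples. Make your lysates without reductant. Match the expression and the protein concentration. Add β-mercaptoethanol to a final four percent, and use one timer and one temperature, remembering that boiling may cost you the oligomers. Load equally and blot the whole gel, right up through the wells.

Do you see only monomer? Then use less. Do you see only oligomer? Then use more, and suspect aggregation if it never budges. When you can see both, divide oligomer by monomer plus dimer plus oligomer. Repeat with independent cultures, and write in your notebook how much oligomer survives that treatment in each medium.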